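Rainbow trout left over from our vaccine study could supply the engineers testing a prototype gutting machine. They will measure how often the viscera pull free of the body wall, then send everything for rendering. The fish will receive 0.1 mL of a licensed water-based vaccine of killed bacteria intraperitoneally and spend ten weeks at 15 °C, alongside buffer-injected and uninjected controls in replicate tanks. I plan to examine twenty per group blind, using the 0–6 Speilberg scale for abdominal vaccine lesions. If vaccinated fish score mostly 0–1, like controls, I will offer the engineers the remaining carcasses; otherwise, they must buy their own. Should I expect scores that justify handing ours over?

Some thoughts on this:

Abdominal adhesions in vaccinated salmonids are mainly caused by oil adjuvants, which hold antigen in a persistent depot and sustain inflammation until fibrous tissue joins the organs to the body wall. This vaccine is water-based. A 0.1 mL dose should disperse quickly, and phagocytes will clear the killed bacteria, leaving little to drive that process.

I wonder whether ten weeks could catch a temporary reaction or miss a late one. At 15 °C, seventy days amounts to 1,050 degree-days, ample time for acute inflammation to subside and for any substantial adhesions to become visible. Without a depot, there is little reason for new lesions to develop afterwards. The needle itself could leave a small scar or occasionally introduce infection, but that should be local or sporadic, and comparing buffer-injected with uninjected fish would reveal a general injection problem.

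Twenty fish per group could certainly miss a rare lesion. However, if even 15% of vaccinated fish had marked adhesions, the chance of seeing none would be 0.85 to the twentieth power, or about 4%. A problem common enough to distort the machine's performance seriously is therefore unlikely to escape notice, while blind scoring and replicate tanks guard against observer bias and one unusual tank.

That leaves whether a low score answers the engineers' question. The Speilberg scale largely describes how extensive and firm the adhesions are, which bears directly on whether viscera pull free. Zero means no visible lesion, and one means very slight adhesions that separate easily. Neither should offer meaningful resistance compared with the gut's normal attachments. Since everything goes for rendering, minor cosmetic marks would not matter either.

Yes, I expect the vaccinated trout to score mostly 0–1, much like the controls, and I am quite confident of that. Go ahead with the examination as planned and, when the scores meet your criterion, offer the engineers the remaining carcasses.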